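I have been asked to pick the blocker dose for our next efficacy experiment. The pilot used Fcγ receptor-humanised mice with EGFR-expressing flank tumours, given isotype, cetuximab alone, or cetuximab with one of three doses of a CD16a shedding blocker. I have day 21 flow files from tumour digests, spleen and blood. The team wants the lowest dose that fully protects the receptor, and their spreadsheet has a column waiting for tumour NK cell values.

Surface CD16a reflects synthesis and internalisation as well as cleavage. That probably explains why tumour NK cells and macrophages can stain lower under an effective combination, so their values could make me reject a good dose.

I will use blood instead, calculating 100 × CD16a⁺ NK cells / all NK cells per mouse, with NK cells gated independently of CD16. First I need to see cetuximab lower this below isotype. Then I will choose the lowest dose that restores it to about the isotype level. Evidence for this readout is limited, so that control comparison is essential.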